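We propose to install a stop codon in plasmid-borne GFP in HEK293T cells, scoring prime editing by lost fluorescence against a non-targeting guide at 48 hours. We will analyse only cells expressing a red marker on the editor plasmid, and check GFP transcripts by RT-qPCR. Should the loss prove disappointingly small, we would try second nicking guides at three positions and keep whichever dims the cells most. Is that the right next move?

Most reviewers would first blame poor transfection, but your red gate already excludes cells that missed the editor plasmid.

My concern is that your reference never brings the machinery to its target. When a control lacks an agent's presence as well as its specific function, the effects of both are scored as function. Cytometrists meet this with mast cells, which hold antibodies nonspecifically, probably through their granules. A tube without those antibodies misses the sticking, so the cells are assigned markers they lack.

Your equivalent of sticking is whatever the nickase does at GFP without writing anything. Even a small loss may overstate editing, and a second guide might win your contest merely by adding background.

Targeted nickase can depress reporter protein while leaving both the sequence and the mRNA level unchanged, for reasons still unknown. Your RT-qPCR therefore cannot validate the score. Before optimizing, deep-sequence the target at 48 hours to learn where you stand. Then try the second guides, giving every combination its own control with the same pegRNA, the same nicking guide, and Cas9 H840A lacking reverse transcriptase. Choose the winner by the share of aligned reads with exactly the intended edit, and list indels separately.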